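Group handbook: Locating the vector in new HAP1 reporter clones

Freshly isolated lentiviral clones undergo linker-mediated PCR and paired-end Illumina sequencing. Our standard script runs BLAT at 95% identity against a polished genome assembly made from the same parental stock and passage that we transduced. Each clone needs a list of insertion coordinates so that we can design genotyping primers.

Junction reads copy the host DNA beside each insertion. Identity cutoffs erase sites when that DNA differs from the reference, but our reference comes from these very cells.

1. Run BLAT at 95% as usual, because good reads should match this assembly almost perfectly.
2. Keep unique hits with intact junctions, since repeats can give misleading coordinates.
3. Merge positions within about seven bases, so that each insertion is listed once.
4. Design primers from those coordinates. No abundance is being estimated, so shear-length saturation does not affect the answer.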